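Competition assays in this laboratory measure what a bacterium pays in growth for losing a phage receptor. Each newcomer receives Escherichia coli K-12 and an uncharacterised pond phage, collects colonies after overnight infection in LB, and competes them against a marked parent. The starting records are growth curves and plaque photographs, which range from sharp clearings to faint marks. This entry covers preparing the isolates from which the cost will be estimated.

Secure clearing of the parent before collecting isolates, because sensitive survivors make resistance look free.

1. Compare infected and uninfected growth in LB and minimal medium, since medium can limit receptor display. LUZ24-like phages select Pseudomonas aeruginosa PAO1 receptor mutants in acetate medium, but LB lowers growing cells' Psl receptor roughly tenfold.
2. Choose whichever clears, including LB. Findings differ between laboratories, so check each phage.
3. Keep that medium for precultures, selection, purification and resistance and adsorption tests, because switching can make the parent look resistant too.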